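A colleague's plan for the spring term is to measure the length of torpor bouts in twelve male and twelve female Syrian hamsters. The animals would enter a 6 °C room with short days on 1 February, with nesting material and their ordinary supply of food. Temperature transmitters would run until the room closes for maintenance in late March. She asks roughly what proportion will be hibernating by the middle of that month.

She should expect few, if any. Mid-March is only six weeks in, and cold with short days alone takes about three months.

There is a schedule that fits her window. Hamsters spend three weeks at 5 °C with 8 hours of light, then stay there while receiving 10 g of food for one day, 5 g for the next and 3 g daily afterwards. Almost all, males and females alike, begin around the tenth day of rationing, which would be early March. Lack of food is the likely trigger, although this is unproven and the timing may differ outside the outbred stock in which it is known.

If she needs the bout lengths of well-fed animals, she should find a longer booking. Otherwise, I recommend piloting the entire schedule in hamsters weighing 115–135 g at restriction, alongside randomly assigned, weight-matched animals with free access to the same food. She should fix warming and refeeding criteria first, because failed arousals can be fatal, then log temperature every 90 minutes for three to four weeks of rationing. She should adopt it if early entry is followed by repeated spontaneous rewarming.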